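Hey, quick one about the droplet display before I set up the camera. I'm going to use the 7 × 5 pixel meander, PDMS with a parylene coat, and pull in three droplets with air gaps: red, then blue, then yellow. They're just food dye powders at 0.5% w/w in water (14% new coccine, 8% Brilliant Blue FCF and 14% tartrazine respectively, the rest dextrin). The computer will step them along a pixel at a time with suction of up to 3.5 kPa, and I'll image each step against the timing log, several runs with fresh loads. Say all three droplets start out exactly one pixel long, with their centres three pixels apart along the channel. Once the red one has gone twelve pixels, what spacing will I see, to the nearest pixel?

The thing that sets your spacing is the trapped air, since it couples the droplets into one train. Even the full 3.5 kPa is only about 3.5% of atmospheric pressure, so a two-pixel gap would stretch by roughly 0.07 pixel at most and then relax when the suction stops. The parylene also limits air and water loss through the PDMS.

Could the colours travel differently because the dyes change viscosity or surface tension? Each solution is 99.5% water, with only 0.04–0.07% actual dye and nearly the same amount of dextrin. Their viscosities should be within a percent or so of each other, and these dyes are not strong surfactants. A small difference in drag or pinning would slightly alter the pressure needed for a step, but a droplet could only gain a whole pixel by changing an air gap's volume by about half.

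You'll see three pixels between neighbouring centres, measured along the channel. When red has advanced twelve pixels, blue and yellow will have too, trailing it by three and six.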